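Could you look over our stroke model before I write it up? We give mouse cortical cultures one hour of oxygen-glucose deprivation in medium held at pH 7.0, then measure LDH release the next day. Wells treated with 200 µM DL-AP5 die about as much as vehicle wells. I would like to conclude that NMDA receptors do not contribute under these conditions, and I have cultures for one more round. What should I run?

So far, you can say only that DL-AP5 failed to protect. Near pH 7.0, its L-isomer potentiates acid-sensing ion channel 1a (ASIC1a), which can itself injure neurons. That might cancel the benefit of NMDA receptor blockade, although such cancellation remains unproven.

Changing isomer may not be enough. Glutamate also potentiates ASIC1a, and even blockers with no direct action on the channel can raise extracellular glutamate during deprivation and worsen ASIC-dependent death. Your next round therefore needs an ASIC control.

1. Run vehicle and 50 µM pure D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a.
2. Match the media within 0.02 pH units after adding drugs, because a 0.1-unit error can mimic the potentiation.
3. Assay glutamate in each group's medium when deprivation ends.
4. Include L-AP5 wells, with and without the inhibitor, to test that isomer yourself.

If D-AP5 protects alone, NMDA receptors contribute. If it fails alone but adds protection on top of psalmotoxin-1, ASIC1a was probably masking their contribution.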